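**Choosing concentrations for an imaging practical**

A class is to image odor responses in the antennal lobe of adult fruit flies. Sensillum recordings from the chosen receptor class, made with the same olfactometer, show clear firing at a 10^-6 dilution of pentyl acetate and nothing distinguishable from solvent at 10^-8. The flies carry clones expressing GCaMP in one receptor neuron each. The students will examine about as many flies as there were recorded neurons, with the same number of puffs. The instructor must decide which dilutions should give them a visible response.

Begin by counting the labeled axons that contribute to the imaged region, because that number largely decides whether the electrode threshold is a fair guide. Here the count is one.

The count matters because a weak odor may add only a spike or so to each neuron's spontaneous activity. When dozens of labeled axons end in a glomerulus, imaging combines their increments on every puff and can reveal a response that single-neuron recordings miss. For N independent axons, detectability is d′ = Δr√N/σ, where Δr is the added firing rate and σ is its trial-to-trial standard deviation. Thirty-six axons would give up to a sixfold gain.

In these clones, √N is 1. The unlabeled neighbors supply no indicator signal, the class will sample no more neurons than the electrodes did, and the microscope adds noise of its own. The instructor should therefore take the spike curve as the guide and expect no detectable response at 10^-8. The practical can follow the usual procedure.

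1. Prepare solvent and dilutions of 10^-7, 10^-6, 10^-5 and 10^-4, expecting the clearest signals at the strong end.
2. Outline the labeled terminal arbor and keep that outline for all stimuli.
3. Present each stimulus several times, allowing fluorescence to recover between puffs.
4. Calculate ΔF/F = (F − F₀)/F₀, where F₀ is the fluorescence before the puff, and average the repeats within each fly.
5. Accept a response if it exceeds solvent across flies and increases with concentration.

Run the series once before the class, since poor optics may require stronger stimuli. If students go on to compare treatments, have them collect spike dose-response curves as well. Even in a single axon, terminal calcium can change without a matching change in firing.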